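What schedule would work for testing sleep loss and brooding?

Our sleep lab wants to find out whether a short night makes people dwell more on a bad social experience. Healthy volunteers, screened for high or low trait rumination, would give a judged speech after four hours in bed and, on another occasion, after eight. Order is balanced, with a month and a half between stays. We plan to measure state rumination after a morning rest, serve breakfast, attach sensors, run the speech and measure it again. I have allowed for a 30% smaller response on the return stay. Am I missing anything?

That allowance could be far too small. When a social stressor is repeated, the share of people whose rumination reliably exceeds an early baseline can shrink to about chance level. They may still feel stressed and upset and have a fast pulse, so those checks give false reassurance. Lost novelty is a possible but unproven explanation.

I would assign each person one sleep condition and one speech. If you must keep both stays, register a first-stay comparison between groups and power it accordingly. Simulate the return stay with a few percent of reliable increases, spanning zero to roughly an eighth, and with mean changes that include zero and declines.

Next, measure rumination right before the speech task. Scores may settle during breakfast and setup, masking a subsequent climb. Something like one in three high ruminators could finish the second stay reliably below their morning score without the speech having relieved anything. Keep the morning measure as well, and put an equal rest before the final one, since your extra rating follows activity.

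For the analysis, take the baseline standard deviation, SD, and the questionnaire's reliability, r, and calculate SD × √(2 × (1 − r)). Divide each person's post-minus-pre difference by this value, keeping it identical across stays. Results over 1.96 are reliable increases, those under −1.96 are reliable decreases, and the rest are unchanged. About 2.5% land at each extreme through error. Tabulate all three categories for both baselines, by stay and trait group, before judging the induction.

See whether people start higher on returning, which would suggest anticipation. Plot each stay's raw scores and include order in your model, because a sleep effect that reverses with order implicates the visit. A second stay with chance-level increases and no average rise from either baseline reveals little about induced rumination.

Evidence here is limited to one laboratory and may not transfer to sleep restriction or a speech-only task, so pilot both stays with rumination ratings.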